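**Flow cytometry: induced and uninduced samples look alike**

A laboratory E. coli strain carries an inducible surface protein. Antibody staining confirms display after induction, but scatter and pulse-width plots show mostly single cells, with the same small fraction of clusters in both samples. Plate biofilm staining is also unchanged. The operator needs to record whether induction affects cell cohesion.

**Possible cause:** Cytometry counts clusters that persist in dilute suspension. Attachments requiring tight packing may never form, and biofilm staining can miss them too.

**Action:** Test release from a pellet before recording a negative. Centrifuge equally dense induced and uninduced cultures, alongside induced empty-vector cells. Retain the liquid and never vortex. Roll at 33 rpm, measuring OD600 at the top repeatedly over two hours. Consistently smaller areas under the curve across three independent repeats suggest cohesion. These settings are provisional, so adjust them until control pellets erode gradually.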